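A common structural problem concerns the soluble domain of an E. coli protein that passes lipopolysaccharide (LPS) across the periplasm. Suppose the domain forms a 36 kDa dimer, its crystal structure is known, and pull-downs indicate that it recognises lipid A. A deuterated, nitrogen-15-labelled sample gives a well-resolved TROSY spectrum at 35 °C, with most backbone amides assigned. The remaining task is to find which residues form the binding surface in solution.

The choice of LPS matters most. Use smooth LPS, even though the protein needs only lipid A. Rough LPS is smaller and more uniform, but it is poorly soluble and can show no binding even in detergent. The fast-exchange shift equals Δδmax × [L]/(Kd + [L]), where [L] is the free ligand the protein can reach. The long O-antigen improves dispersal, although smooth LPS still aggregates.

1. Obtain smooth LPS free of protein, nucleic acid and capsular polysaccharide. Measure it by mass, because its chains vary in length.
2. Put both partners in the same detergent-free buffer, such as 50 mM phosphate, pH 8, with 150 mM NaCl, and record a reference.
3. Add LPS to 0.1 mg/mL. At this and every later point, divide each peak's intensity by its reference intensity.
4. Pause if the ratios fall broadly. Certain proteins lose signals throughout a domain at 0.2–0.5 mg/mL, probably by binding slowly tumbling micelles. Such loss does not define a site, and lower doses may not recover shifts.
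5. Otherwise, proceed to about 0.8 mg/mL, or towards 2 mg/mL if movements are weak.
6. Compute √(ΔδH² + (0.14ΔδN)²) for each amide. Flag values above twice the standard deviation of the shifts, a threshold that may be just 0.02 ppm. List vanished peaks separately.
7. Look for a cluster on the complete dimer, since the site may span subunits.
8. If possible, add unlabelled protein to carbon-13-labelled LPS. A new upfield acyl methyl signal with unchanged O-antigen signals supports contact through lipid A.

Expect no saturation, and do not fit a Kd to total LPS. The result is a binding region rather than a pose. Experience is limited to one transport system and one laboratory-purified serotype, so check any commercial preparation for stable intensities and clustered shifts.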